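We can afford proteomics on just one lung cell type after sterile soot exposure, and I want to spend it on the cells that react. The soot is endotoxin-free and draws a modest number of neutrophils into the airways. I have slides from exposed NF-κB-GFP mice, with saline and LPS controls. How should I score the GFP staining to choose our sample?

A cell stains only after accumulating enough GFP, and mild soot exposure may leave all cells below that level despite real inflammation and bright LPS controls. Scoring could therefore discard the very cells you need.

First purify macrophages and type II cells from soot and saline mice at about 12 hours, sampling macrophages earlier too. Run qPCR for Cxcl1, Cxcl5, Tnf and Nfkbiz, normalise to Actb and Hprt, and compare each population with its saline counterpart. Send for proteomics the one with several consistently induced targets, whatever its slides show.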